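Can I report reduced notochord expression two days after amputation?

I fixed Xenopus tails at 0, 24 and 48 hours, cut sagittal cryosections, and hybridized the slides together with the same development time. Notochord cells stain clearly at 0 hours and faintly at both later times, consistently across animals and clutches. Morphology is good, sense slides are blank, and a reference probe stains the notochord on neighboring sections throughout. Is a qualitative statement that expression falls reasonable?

Yes. The usual worry with this pattern applies to whole mounts, where reagents enter a freshly severed notochord easily but are hindered once wound epithelium covers it. Healed specimens can then look negative while still expressing the gene, and the protocol has to be adjusted for them.

You sectioned before hybridizing. Notochord cells were exposed on the slide at every time point, so closure of the wound did not control their contact with the probe. Your reference probe also shows that the later tissue retains detectable RNA. There is no reason to add harsher digestion or day-long development.

Go ahead with the normal presentation. Compare equivalent regions relative to the amputation plane, photograph them with the same settings, and show the sense and reference slides alongside. State how many animals and clutches you examined and how many showed the pattern, counting animals rather than sections. Describe notochord expression as reduced at 24 and 48 hours. A fold change would require a quantitative assay, but your qualitative conclusion is supported.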